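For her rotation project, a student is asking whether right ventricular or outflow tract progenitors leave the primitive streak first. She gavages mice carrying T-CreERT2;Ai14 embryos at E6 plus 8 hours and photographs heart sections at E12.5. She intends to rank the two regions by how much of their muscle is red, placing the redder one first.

**Question 1. Will her ranking give the order of departure?**

No, it will probably reverse it. One gavage acts for at least 24 hours, covering both departures. T, and hence CreERT2, is weaker when ventricular progenitors leave, so the later outflow cohort tends to be labelled around three times as fully. That explanation rests on correlation. She can check the rise by staining both stages together for the oestrogen receptor domain and comparing nuclear intensity.

**Question 2. Could she dose at E5 so that the drug clears before the second cohort arrives?**

She cannot count on that. Leftover drug would meet weak Cre, producing sparse label with no assurance that later mesoderm escapes.

**Question 3. What would answer her question?**

Using two-hour matings, she should delay the dose across litters, including E7 plus 7 hours. Within every heart, she should compare each region's red myocardial area divided by its total myocardial area. Cells that have already switched T off escape labelling, so the region whose fraction collapses first had the earlier progenitors.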